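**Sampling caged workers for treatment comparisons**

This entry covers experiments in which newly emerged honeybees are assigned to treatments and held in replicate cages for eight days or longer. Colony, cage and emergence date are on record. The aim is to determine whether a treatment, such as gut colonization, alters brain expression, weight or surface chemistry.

Assign every bee a maturation state before selecting brains. Cagemates become nurse-like or forager-like even in darkness, and this can involve an order of magnitude more brain genes than colonization.

1. Sample extra bees randomly, because the mixture varies widely between cages.
2. Collect nurses and pollen foragers from the source hives, because clusters need known references.
3. Weigh bodies and guts, and grade hypopharyngeal glands blind from 1 (degenerated) to 5 (full). Lower averages corroborate a forager-like label.
4. Hold gutted abdomens unwashed and unhomogenized at −80°C to preserve surface hydrocarbons.
5. Extract for ten minutes in hexane, run gas chromatography–mass spectrometry, and cluster hydrocarbon proportions using Euclidean distances and Ward's criterion. This assigns state.
6. Test state against treatment with a binomial mixed model. If treatment shifts it, select randomly and report adjusted and unadjusted effects, since matching would remove real signal.
7. Otherwise, balance states, or use the commoner one when the other is scarce, so that groups are comparable.
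8. Model treatment, state and batch, with cage nested in colony as random effects, because cagemates are not independent.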